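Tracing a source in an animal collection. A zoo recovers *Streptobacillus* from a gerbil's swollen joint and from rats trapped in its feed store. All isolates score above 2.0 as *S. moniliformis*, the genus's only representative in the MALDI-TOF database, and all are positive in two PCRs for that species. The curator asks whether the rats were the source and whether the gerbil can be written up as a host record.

Both conclusions depend on a species identity that has not been established. An unrepresented sister species, only about 90% identical across its genome, can share enough peaks and primer sites to pass all three tests, although remoter relatives score poorly. The animals could be carrying different species under one label.

Record every isolate as "*Streptobacillus* sp.", including those from rats. Compare almost full-length 16S, including the first 300 bases, with type strains, remembering that 98% identity is insufficient. Then build a bootstrapped maximum-likelihood tree from concatenated *groEL*, *recA* and *gyrB* alignments, with type strains and confirmed isolates. Accept a name only for isolates inside its cluster. Decide borderline cases by reciprocal average nucleotide identity, using the 95–96% boundary.

The host record must await that result. If the species differ, these rat isolates do not explain the infection. If they agree, transmission remains plausible but needs strain-level comparison.

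Such false matches are sparsely documented, and laboratories report mixed experience. Run a verified near relative to see how your database behaves.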